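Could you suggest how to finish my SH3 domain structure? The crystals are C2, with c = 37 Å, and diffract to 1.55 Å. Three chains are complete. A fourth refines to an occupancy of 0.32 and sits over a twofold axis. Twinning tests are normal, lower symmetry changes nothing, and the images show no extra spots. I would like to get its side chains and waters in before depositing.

Your fourth chain is superimposed on its symmetry mate, and contouring lower will not tell you which owns a peak. Rebuild it in a tripled cell.

Check that one orientation, the other and a gap can alternate along c under the C2 operators. If so, use c′ = 111 Å, copy the three finished chains by 37 and 74 Å, and insert the fourth once where it cannot clash. Make everything fully occupied.

Run REINDEX with (h, k, 3l). Above all, give the unmeasured reflections free-R flags too, keeping your old assignments. REFMAC5 will then supply calculated map terms for them, pulling the two images apart.

Edit the fourth chain, solvent and one set of ordered chains in Coot. Recreate the translated sets before each refinement with NCS restraints.

Finally, return to the 37 Å cell, remove duplicates, give the fourth chain and its waters occupancy 0.33, and refine once against the original data for deposition.

The procedure is little tested and its maps flatter the model, so watch rotamers throughout and inspect the final R-free and difference map.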